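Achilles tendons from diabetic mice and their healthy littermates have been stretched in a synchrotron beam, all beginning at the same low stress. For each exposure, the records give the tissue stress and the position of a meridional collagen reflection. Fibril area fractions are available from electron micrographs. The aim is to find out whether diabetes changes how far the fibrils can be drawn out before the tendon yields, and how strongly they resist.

The customary measure, ε = (D − D₀)/D₀, cannot distinguish starting shorter from finishing longer. To see why, note that a reflection of order n at position q gives an absolute period, D = 2πn/q. Yield strain combines two such readings, since εD₀ = D_yield − D₀. Taking diabetic minus healthy gives

Δextension = ΔD_yield − ΔD₀,

and hence Δε ≈ (ΔD_yield − ΔD₀)/(67 nm).

Each nanometre of initial shortening thus adds about 1.5 percentage points to a strain that is normally only a few percent. Concentrated methylglyoxal can remove 1–2 nm, but diabetes may do much less, so compare D₀ in these mice first.

If the shift is negligible beside healthy extension to yield, use strain. Otherwise, plot stress against absolute D and compare D at the 0.2% offset yield point, fitting split peaks with two Gaussians. Report each Δ with a confidence interval, allowing for batch, and make strain secondary.

Differentiation removes the baseline, so express stiffness as the maximum smoothed dσ/dD, in MPa/nm. Here σ is tissue stress divided by fibril area fraction, assuming negligible matrix load.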